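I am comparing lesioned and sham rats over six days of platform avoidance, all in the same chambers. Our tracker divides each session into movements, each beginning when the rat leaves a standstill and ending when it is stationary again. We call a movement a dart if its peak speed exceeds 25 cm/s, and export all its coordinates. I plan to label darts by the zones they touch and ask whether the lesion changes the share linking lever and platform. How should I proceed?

Label each dart from its exported coordinates, as you planned. Zone labels become misleading when a bout starts and ends at crossings of a high speed threshold, because the slow departure and arrival are cut off. In that case, you would add about a second of track on each side before judging the route. Your movements run from standstill to standstill, and peak speed only decides which ones qualify. Their origins and destinations are already included, so extra time could only bring in rest or parts of other movements.

1. Apply the same lever and platform boundaries to every session. As routine quality control, overlay some tracks on video and look for dropped frames or tracking jumps that could create false speed peaks.

2. Calculate each rat's daily dart count, along with the duration and peak speed of its darts.

3. Assign every dart to platform, lever, both or neither, according to the zones it visits. A platform-only dart may also cross neutral floor, so describe it as touching the platform without touching the lever zone.

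4. Fit a multilevel multinomial model, log[P(category)/P(neither)] = lesion group × day + rat-specific intercept and day slope. The rat terms account for each animal contributing many darts.

5. Compare the groups' predicted probabilities of the both-zone category on each day, with uncertainty intervals. Raw coefficients are harder to interpret, particularly if one group seldom makes darts that touch neither zone.

6. If you want to discuss seeking safety, split the both-zone darts by the order of their visits. The category itself includes travel in either direction.

Report the proportions beside the counts, since a group can devote a larger share of its darts to crossings while making fewer crossings overall. This single set of labels answers your question.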